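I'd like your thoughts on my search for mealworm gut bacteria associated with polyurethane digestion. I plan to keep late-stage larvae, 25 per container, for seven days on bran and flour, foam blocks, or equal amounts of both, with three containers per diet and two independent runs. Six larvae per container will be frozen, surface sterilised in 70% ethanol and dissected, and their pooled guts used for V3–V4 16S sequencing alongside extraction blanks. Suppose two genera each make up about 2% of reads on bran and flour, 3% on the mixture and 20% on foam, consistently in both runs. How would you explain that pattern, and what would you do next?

Larvae on foam differ from those on bran and flour in two ways: they have polyurethane, and they lack digestible food. Late-stage mealworms can survive a week on their reserves, and even swallowed foam probably supplies little nutrition. Starvation changes gut contents and transit, favouring bacteria that cling to the gut or live on host secretions. This would recur in both runs, and extraction blanks would not reveal it.

The mixture helps separate the explanations. Foam is available there, yet each genus rises only from 2% to 3%, with the large change appearing only when food is withdrawn. Larvae may simply ignore foam when offered bran, or bacteria may prefer easier substrates, so this does not exclude degradation. It does mean that the mixture cannot be treated as a half dose of polyurethane.

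Comparing read percentages also assumes similar total bacterial loads. If bran-dependent bacteria decline and the total falls tenfold, a genus with unchanged numbers rises from 2% to 20%. A fall of that order is plausible in a nearly empty gut. Wheat chloroplast and mitochondrial reads, unless removed, would further depress the percentages in both fed groups.

The likeliest explanation is therefore that these genera persist during starvation, and the pattern does not yet link them to polyurethane digestion. The next experiment should add an unfed group with identical moisture and, ideally, a group given indigestible mineral bulk. Dead larvae and shed skins should be removed promptly, larval mass and foam intake recorded, and absolute abundance per gut measured by qPCR or a spike-in. Similar numbers in unfed and foam-fed larvae would support starvation. Higher absolute numbers specifically on foam would justify isolating the genera and testing them on additive-extracted polyurethane for molecular weight loss and breakdown products against sterile controls.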